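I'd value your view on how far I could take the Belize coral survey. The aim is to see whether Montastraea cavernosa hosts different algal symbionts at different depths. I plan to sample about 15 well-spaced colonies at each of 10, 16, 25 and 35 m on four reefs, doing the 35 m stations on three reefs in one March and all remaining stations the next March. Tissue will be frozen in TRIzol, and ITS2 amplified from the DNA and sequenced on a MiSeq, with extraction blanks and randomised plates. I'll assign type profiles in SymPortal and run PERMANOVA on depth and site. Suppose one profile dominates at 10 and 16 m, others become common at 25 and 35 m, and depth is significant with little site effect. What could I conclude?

Let's begin with what the sequencer counts, which is ITS2 copies from the symbionts in each piece of tissue. Copy number varies among lineages, and one genome carries several variants, so read proportions are not cell proportions. SymPortal handles much of the variant problem by grouping sequences that recur together. Copy number could skew mixtures, but if the same symbionts lived at every depth, we would see the same skew throughout. It would not create an orderly change in dominant profile.

The sampling year deserves a closer look, because three of our four deepest stations were collected a year early. If depth did nothing and symbionts changed between years, those three stations would stand apart, while all the second-year stations would look alike. Instead, we see the change already at 25 m, sampled alongside 10 and 16 m. We also have one 35 m station from that second year as a check. For time to explain even the deepest results, many colonies would need to replace their dominant symbiont between one March and the next. These associations are generally stable in adult colonies without severe bleaching, so that is unlikely. We can rerun PERMANOVA on the second year alone and expect the depth effect to remain, although a fine distinction between 25 and 35 m would be less secure.

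So we can conclude that M. cavernosa on these reefs hosts different symbiont assemblages at different depths, with the main transition between 16 and 25 m and a broadly consistent pattern across reefs. If the deep colonies are also more varied, we should report that, since PERMANOVA responds to dispersion too. We should describe the result as depth zonation of ITS2 profiles. Whether it reflects light, depth-associated host lineages or local symbiont availability, and whether it benefits the coral, would take host genotyping and transplant or physiological work.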